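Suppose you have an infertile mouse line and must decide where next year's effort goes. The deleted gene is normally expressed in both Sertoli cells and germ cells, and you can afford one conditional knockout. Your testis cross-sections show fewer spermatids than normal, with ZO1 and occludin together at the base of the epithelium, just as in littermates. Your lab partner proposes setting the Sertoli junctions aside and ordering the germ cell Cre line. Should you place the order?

Sertoli junctions form a net lying parallel to the tubule wall, and a cross-section shows only its cut edge. Slice an intact net or a shredded one, and you can get the same row of dots. Your partner has therefore discarded a hypothesis that those slides never tested.

Before you spend the money, look at the net from its face. Tease out fresh mutant and littermate tubules, clear the interstitial cells with brief collagenase treatment, fix lightly, and stain them whole for ZO1 and WT1. Take confocal stacks through the near junctional layer and project them, omitting the far wall so it cannot fill holes. Examine several stretches per mouse, since the pattern varies with stage.

If controls show connected outlines and mutants show fragments, the junctions are back on your list. Remember, however, that germ cell loss may itself alter the pattern, so try younger animals too. If both are continuous, gross fragmentation is unlikely, but mild defects may escape you, and sealing still needs a tracer test. Choose your Cre line with those answers in hand.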